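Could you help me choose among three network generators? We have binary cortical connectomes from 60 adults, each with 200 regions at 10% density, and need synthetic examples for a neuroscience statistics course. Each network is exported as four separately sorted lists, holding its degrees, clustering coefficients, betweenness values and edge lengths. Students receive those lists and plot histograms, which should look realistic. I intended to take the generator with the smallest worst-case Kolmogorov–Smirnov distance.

Rank the generators by that distance, just as you intended. For each of the four quantities, find the largest vertical gap between the synthetic and empirical cumulative distributions. The greatest of the four gaps is max(KS), and lower is better.

This score causes trouble when it is read as evidence that particular pathways or hubs are correctly placed. It responds more to misplaced short edges than to misplaced long ones, although the long ones matter more for hub location. Your students receive separately sorted lists, in which no region or connection can be identified. Only the distributions reach them, and those are exactly what the score compares.

Generate networks on your 200 regions at 10% density, using the same definition of edge length throughout. Run each parameter setting repeatedly and compare average scores, so that one lucky draw does not decide the winner. Overlay the winner's histograms on the real ones to see that they suit the lesson, then export the lists. You have no need to test long-edge recovery or hub positions.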